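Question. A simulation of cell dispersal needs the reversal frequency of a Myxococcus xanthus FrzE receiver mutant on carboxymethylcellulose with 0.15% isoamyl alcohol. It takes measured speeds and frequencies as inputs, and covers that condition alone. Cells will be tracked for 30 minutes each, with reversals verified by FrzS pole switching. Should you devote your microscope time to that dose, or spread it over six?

Model answer. False reversals from jerky pilus movement are no concern, because each event is checked against the marker.

Heavy stimulation of a strain lacking an inhibitor would often call for a dose series. Switching can collapse in that circumstance, probably from signal overload, and this mutant will indeed hardly reverse at 0.15%. Anyone deducing the receiver's function from that result alone would get it backwards.

The simulation, however, deduces nothing about signaling. It needs the rate at which these cells really reverse in one setting, and a low rate is the correct input whatever produces it. Spend all the time at 0.15%, use independent cultures, and supply total verified reversals divided by total tracked time.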